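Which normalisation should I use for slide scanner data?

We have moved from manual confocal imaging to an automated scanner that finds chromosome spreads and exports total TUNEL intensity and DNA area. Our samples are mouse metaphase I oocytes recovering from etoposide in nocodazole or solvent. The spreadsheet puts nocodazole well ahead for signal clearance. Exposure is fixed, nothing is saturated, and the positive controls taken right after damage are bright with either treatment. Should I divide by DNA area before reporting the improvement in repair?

Best answer: Dividing by area cannot restore label that was never incorporated. Damaged bivalents become disorganised while recovering without microtubules, and they can look cleaner than repairing controls despite persistent breaks. Poor enzyme access is the likely, though unproven, reason, so changing instruments will not help. Your positive controls precede the change, and nocodazole alone would not produce it.

Open the scanner's images and score the fraction of cruciform bivalents. Next, collect undamaged, freshly damaged and recovered oocytes with and without the drug, scoring SMC3 and SMC4 axes too. Distrust intensity comparisons between structurally different groups.

Most importantly, put some of each group through alkaline comets, which do not depend on enzyme access. Add neutral comets if you mean double-strand breaks specifically. Compute (recovered − undamaged)/(freshly damaged − undamaged) for each assay and replicate, and report improvement only if the comets agree. The chromosome-to-pole ratio of phosphorylated MDC1 and a taxol contrast can support your interpretation.

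Meanwhile, describe the result as probable reduced labelling, with the effect on repair unresolved.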